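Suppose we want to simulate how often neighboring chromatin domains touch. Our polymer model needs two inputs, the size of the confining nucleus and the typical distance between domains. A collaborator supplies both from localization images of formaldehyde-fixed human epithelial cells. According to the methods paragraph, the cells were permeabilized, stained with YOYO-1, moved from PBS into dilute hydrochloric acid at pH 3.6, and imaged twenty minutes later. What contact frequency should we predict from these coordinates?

We should predict nothing until we have examined that buffer change. Many of you will reason that removing salt makes a nucleus swell, or that fixation holds it still. Yet a jump to this pH costs a fixed nucleus about 40% of its volume in ten minutes. Our model would be overcrowded and would tend to predict too many contacts.

For a rough repair, divide the volume by 0.6. Uniform contraction would shorten lengths by 16%, so divide those by 0.84. But the factor rests on little evidence, and nothing guarantees that domains moved uniformly.

The real remedy is to slow the change. Ask your collaborator to seal stained cells in freshly prepared PBS holding 10% glucose, 0.5 mg/ml glucose oxidase and 40 µg/ml catalase. Gluconic acid builds up over three to five hours, and a companion sample shows when the pH is near 3.7. The dye then blinks better, and the nucleus changes far less. Have them verify volumes and focus spacing with confocal stacks before and after, and use those new coordinates without rescaling.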